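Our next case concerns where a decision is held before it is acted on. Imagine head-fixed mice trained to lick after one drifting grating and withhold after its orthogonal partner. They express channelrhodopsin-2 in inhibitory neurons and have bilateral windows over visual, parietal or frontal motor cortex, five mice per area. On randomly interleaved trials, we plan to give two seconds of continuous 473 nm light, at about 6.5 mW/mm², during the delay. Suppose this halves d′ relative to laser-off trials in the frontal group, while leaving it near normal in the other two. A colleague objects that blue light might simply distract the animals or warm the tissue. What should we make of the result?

We should conclude that frontal motor cortex is needed during the delay for normal performance, whereas the visual and parietal areas are largely dispensable by then.

Our colleague's objection would have force if only the frontal mice received light. But all three groups receive the same wavelength, intensity and duration through similar windows, and two perform almost normally. Distraction or warming would have to be both strong and peculiar to the frontal site. That window is somewhat nearer the eyes, but the gratings have already ended, and a modest difference in stray light is a poor explanation for losing half of d′. Two seconds at this intensity should warm the tissue by roughly a degree at most, and similarly at each site. That is a slight influence beside the direct activation of inhibitory neurons.

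Random interleaving also spreads changes in thirst and attention evenly across laser-on and laser-off trials. We can therefore read the result as evidence that frontal motor cortex helps hold the decision, or the planned response, until the mouse acts.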